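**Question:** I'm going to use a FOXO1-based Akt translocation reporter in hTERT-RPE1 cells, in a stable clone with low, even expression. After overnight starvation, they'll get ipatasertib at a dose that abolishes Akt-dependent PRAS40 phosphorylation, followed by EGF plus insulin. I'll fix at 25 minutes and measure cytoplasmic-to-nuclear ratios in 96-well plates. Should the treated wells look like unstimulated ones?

**Best answer:** Underdosing is the obvious concern, but your PRAS40 criterion covers it. I would think harder about taking a single snapshot of an indirect readout just after waking up a whole signalling network. A sensor that follows one enzyme in settled cells can have additional inputs during that burst, and a snapshot cannot separate them.

Any export that bypasses Akt at 25 minutes would leave your treated wells above the unstimulated ones, and make complete inhibition look partial.

In starved MCF10A cells given EGF plus insulin, this type of reporter is specific for Akt only after about an hour. Inhibited cells show a passing rise before dropping low, probably through the action of other kinases. For RPE1 cells that is grounds for suspicion only, and the timing could differ.

Before choosing a fixation time, film the cells for six hours. Include unstimulated wells, and stimulated wells pretreated with vehicle, ipatasertib or MK2206, using the lowest fully effective doses. Express each drug's median rise from baseline as a fraction of the vehicle rise. Fix at a time when both fractions have settled near zero and vehicle cells are still elevated.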